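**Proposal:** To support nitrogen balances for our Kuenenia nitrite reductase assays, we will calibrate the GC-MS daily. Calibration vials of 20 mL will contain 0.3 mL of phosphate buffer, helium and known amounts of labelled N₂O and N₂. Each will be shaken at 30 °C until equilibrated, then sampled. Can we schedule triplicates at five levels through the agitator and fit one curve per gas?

**Review:** Mixing to hasten gas transfer can have unintended effects when the same vessel holds a reaction whose rate is being measured. In Kuenenia extract assays, shaking lowers activity for reasons nobody has established, which is why those reactions are incubated standing.

Whatever the mechanism, there must be enzyme activity in the vial for it to be lowered. These vials hold only buffer and stable gases, in amounts fixed when they are filled. Shaking merely brings them to equilibrium sooner. Put all fifteen through the agitator as proposed, and fit each gas's signal against the amount added.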